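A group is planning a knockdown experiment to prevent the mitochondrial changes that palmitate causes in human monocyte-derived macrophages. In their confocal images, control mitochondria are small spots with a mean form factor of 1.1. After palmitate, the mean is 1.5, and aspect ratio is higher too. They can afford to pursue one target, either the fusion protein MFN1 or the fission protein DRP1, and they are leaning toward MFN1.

**1. Do these scores justify choosing MFN1?**

No. Form factor, perimeter²/(4π × area), starts near its minimum of 1 in round spots. A short rod scores about 1.5, but so does a circle touching a bud one quarter its diameter. Both also raise aspect ratio, so the group could be looking at fission.

**2. Which measurement should guide the choice?**

They need mitochondrial size, preferably from electron micrographs of cells fixed at the confocal time point. They should measure the greatest edge-to-edge distance of about 100–150 profiles per condition across several donors, then compare distributions and donor means. Longer profiles with continuous tubules would favor testing MFN1. Smaller profiles would favor DRP1.

**3. What could go wrong if they skip it?**

If palmitate fragments mitochondria, removing a fusion protein could worsen the change they hoped to prevent. Switching blindly to DRP1 is also unjustified, because the budding explanation rests on geometry and sparse observations. Size indicates the direction of change, while live imaging is needed to show which rate changed.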